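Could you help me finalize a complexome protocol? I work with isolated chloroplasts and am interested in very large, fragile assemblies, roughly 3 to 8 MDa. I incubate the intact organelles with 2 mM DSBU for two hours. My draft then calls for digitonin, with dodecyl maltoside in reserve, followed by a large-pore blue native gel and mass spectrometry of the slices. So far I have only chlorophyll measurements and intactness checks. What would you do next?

I would replace both detergents with 1% SDS. Your DSBU step leaves chloroplasts largely resistant to digitonin, and your reserve detergent mostly retrieves material under 2 MDa. You can trust the cross-links to keep bridged subunits together.

Begin with 1 mM DSBU (10% DMSO) at 0.3 µg chlorophyll per µL, keeping your two hours at room temperature. Double the volume with 2% SDS in 50 mM imidazole (pH 7.0), 50 mM NaCl, 2 mM aminocaproic acid and 1 mM EDTA. Wait 20 minutes, spin for two minutes at 20,000 × g, and load 20 µg chlorophyll equivalents. Drop Coomassie entirely and put 0.1% SDS in your cathode buffer. Take the gel gradually to 100 V over 45 minutes and to 460 V over another 18 hours.

This has only been explored in Arabidopsis, and not extensively, so try 0.5–5 mM DSBU alongside an SDS control with none. Choose by summed iBAQ and cross-link counts in your target slices, even if the lanes look pale, and quote all masses as apparent.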